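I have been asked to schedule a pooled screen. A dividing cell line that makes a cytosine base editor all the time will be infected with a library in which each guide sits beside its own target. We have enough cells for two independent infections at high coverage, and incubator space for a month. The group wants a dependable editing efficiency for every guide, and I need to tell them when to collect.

The edited fraction of a culture depends on which cells multiply, even though each edit is permanent. If active editor slows growth, waiting three weeks or more could lower my estimates and drive the replicates apart, however high the coverage. I will therefore plan around days 10, 14 and 17. That timing rests on one cell line, so I will also sample days 3, 6, 21 and 27. I will keep consecutive days with near-maximal editing and agreement between days and replicates, then divide summed edited reads by summed total reads for each guide and position within each replicate.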